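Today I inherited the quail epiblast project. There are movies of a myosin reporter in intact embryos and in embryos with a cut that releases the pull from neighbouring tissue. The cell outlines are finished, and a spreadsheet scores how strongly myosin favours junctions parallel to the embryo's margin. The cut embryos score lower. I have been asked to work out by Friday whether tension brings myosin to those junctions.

I should compare each cell's polarity amplitude regardless of direction, and handle alignment separately. An intact pull could simply keep bright junctions parallel to the margin, which the spreadsheet would reward even without recruitment.

After matching stages and imaging, I'll inspect cell elongation and cell and junction angles. For each cell and frame, I'll fit junction intensity as m + a·cos2θ + b·sin2θ, with θ measured from the local margin. Crucially, I need A = √(a² + b²) before pooling, or scattered directions will masquerade as weak polarity. Then I'll compare A, dA/dt and mean density, with confidence intervals based on embryos. Scrambling intensities within cells will show how much A is noise in each group.

Direction comes from δ = ½·atan2(b, a). If cutting increases |δ| and reduces A·cos2δ but spares A, I'll report lost alignment, while allowing for a small recruitment effect.

The literature is divided, so I also want to see whether stretching junctions in intact embryos gain density faster than equivalent junctions after release.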